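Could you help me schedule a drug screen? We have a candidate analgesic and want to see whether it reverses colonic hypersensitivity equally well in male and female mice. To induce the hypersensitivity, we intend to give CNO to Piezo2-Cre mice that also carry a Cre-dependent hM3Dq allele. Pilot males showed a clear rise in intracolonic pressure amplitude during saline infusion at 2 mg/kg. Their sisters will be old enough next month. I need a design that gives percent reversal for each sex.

Percent reversal requires a safe challenge that produces something to reverse, and you have neither established in females. Do not dose the sisters. Your pilot dose can kill females of this cross, and breathing becomes labored above roughly 0.01 mg/kg. Intrathecal dosing also causes dyspnea. Activation of lung afferents is suspected but unproven.

Rebuild the model first.

1. Obtain Piezo2-Cre mice of both sexes without the hM3Dq allele. Virus given to your existing cross would leave the danger in place.
2. Dilute about 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, adjusting the amount by pilot labeling. Inject the colonic muscle wall at four sites along 1 cm, about 3 cm from the anus, avoiding vessels and the lumen.
3. Wait two months.
4. Take a baseline, give 2 mg/kg CNO intraperitoneally, and retest within one to two hours. That timing comes from transgenic males, so run a short time course. Breathing should be spared, but watch the first females closely.
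5. Verify mCherry in T13–L2 and L6 ganglia and its absence from L4. Examine vagal and upper thoracic ganglia too.
6. Test the sex-by-treatment interaction and estimate the rise in each sex, with males serving as positive controls.

Wherever a reliable rise exists, randomize further mice prepared this way to analgesic or vehicle. Using group mean changes from baseline, calculate:

Percent reversal = 100 × (rise with vehicle − rise with analgesic) / rise with vehicle.

Females may show no rise despite good expression. The denominator would then be near zero and the percentage meaningless. That would not show that your analgesic fails in females, nor would it justify extra CNO. You would need another model that demonstrably sensitizes them. The evidence comes from small groups in one laboratory, so let your own validation decide.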